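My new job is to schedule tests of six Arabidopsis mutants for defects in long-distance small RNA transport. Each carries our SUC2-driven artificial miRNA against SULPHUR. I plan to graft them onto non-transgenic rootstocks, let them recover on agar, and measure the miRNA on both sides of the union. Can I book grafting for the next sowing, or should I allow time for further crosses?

I will be judging transport by what arrives, which can mislead if something else makes the delivery. It reminds me of bacterial proteins that gain disulfide bonds without their usual enzyme, probably through exposure to air. This very reporter can understate local movement defects, probably because RNA passes through primary plasmodesmata into the phloem and goes on producing halos.

For that to fool me, though, the phloem would have to be a detour around the process under study. Here it is the process under study. The rootstocks cannot make this miRNA, and its journey from the scion is exactly what I want to measure.

SUC2 suits the job, so I will book the next sowing, include parental scions in every batch, and compare rootstock/scion ratios across independent grafts.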